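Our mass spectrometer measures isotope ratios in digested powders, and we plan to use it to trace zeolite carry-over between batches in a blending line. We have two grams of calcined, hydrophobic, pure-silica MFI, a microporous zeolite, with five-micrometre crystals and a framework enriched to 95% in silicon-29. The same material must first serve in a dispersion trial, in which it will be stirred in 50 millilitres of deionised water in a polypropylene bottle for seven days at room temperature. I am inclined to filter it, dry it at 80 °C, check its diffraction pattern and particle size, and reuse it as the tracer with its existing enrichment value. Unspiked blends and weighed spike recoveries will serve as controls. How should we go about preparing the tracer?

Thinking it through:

Two grams of this zeolite contain about 0.95 grams of silicon, and the enrichment can fall appreciably only if a comparable pool of ordinary silicon is available to mix with it. Deionised water usually carries far less than one milligram of silicon per litre. Even at that level, 50 millilitres would supply 0.05 milligrams, so complete exchange would lower the silicon-29 abundance by about 0.005 percentage points. Polypropylene contributes essentially none. Any opening and reforming of framework bonds in water could exchange oxygen, but would leave the silicon inventory unchanged.

Dissolution is similarly limited. Taking the solubility of amorphous silica, roughly 120 milligrams per litre, as a generous ceiling, the water could hold six milligrams, or 0.3% of the sample. Spread over five-micrometre crystals, that corresponds to a surface layer two or three nanometres thick. Hydrophobic, crystalline MFI should lose less, and isotope fractionation during so small a loss would be negligible against 95% enrichment.

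Retained water could make a weighed spike contain less silicon than assumed. However, calcined pure-silica MFI has no charge-balancing cations to hydrate, and liquid water scarcely enters its pores at ordinary pressure. Drying at 80 °C should leave around one percent by mass or less. That would not alter the isotope ratio, and any material effect on the amount added would appear in the weighed recoveries.

A week of stirring might chip crystals, or drying might cake them, changing how the tracer travels through the line. Room-temperature stirring of a 4% suspension is mild treatment, though, and the planned particle size measurement would reveal substantial fines or agglomerates, while diffraction would show serious framework damage.

None of these effects is likely to be large enough to matter, and confidence in the retained enrichment is high. Go ahead as planned: filter, dry at 80 °C, check the diffraction pattern and particle size, and reuse the powder at its existing enrichment value with the stated controls.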